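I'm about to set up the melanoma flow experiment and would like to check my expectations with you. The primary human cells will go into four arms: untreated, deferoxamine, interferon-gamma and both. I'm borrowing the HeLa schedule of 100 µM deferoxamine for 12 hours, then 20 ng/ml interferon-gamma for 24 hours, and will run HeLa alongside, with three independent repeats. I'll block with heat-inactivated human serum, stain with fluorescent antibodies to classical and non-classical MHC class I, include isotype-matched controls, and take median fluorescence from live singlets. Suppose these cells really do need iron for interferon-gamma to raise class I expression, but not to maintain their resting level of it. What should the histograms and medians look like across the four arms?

Your key comparison is how far interferon-gamma raises class I with and without deferoxamine, so I'd consider what else could shrink that rise. Up to 36 hours of chelation can arrest growth and stress cells, and might depress surface proteins generally. To mimic a blocked induction, though, it would have to remove something like half or more of the signal, and that would also show in the deferoxamine-only arm. You are supposing that resting expression is maintained, and live gating removes dying cells, so general loss is an unlikely explanation. Changes in cell size or autofluorescence should be modest beside a several-fold induction, and scatter and each arm's isotype control will reveal them.

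The borrowed schedule also deserves a thought, since primary cells may deplete their iron or respond more slowly than HeLa. Still, 100 µM is a substantial dose, and 24 hours of interferon-gamma at 20 ng/ml is normally enough to raise class I. Timing is more likely to affect the completeness of the block than its direction. Keep the deferoxamine present during stimulation so that the cells cannot replenish their iron.

I'd expect the untreated and deferoxamine-only histograms to overlap, with similar medians well above isotype for classical class I. Interferon-gamma alone should shift the population to the right, perhaps roughly two- to fivefold. The combined arm should sit at or near the resting position, or partway up if depletion is incomplete, without falling appreciably below baseline. Thus the ratio of interferon-gamma to untreated medians should clearly exceed one, while the ratio of combined to deferoxamine-only medians should approach one. Non-classical class I should follow the same pattern where it is inducible, although HLA-E may be dim and HLA-G may stay at background throughout. HeLa provides a check that the cytokine and staining worked, but need not show the same iron dependence.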